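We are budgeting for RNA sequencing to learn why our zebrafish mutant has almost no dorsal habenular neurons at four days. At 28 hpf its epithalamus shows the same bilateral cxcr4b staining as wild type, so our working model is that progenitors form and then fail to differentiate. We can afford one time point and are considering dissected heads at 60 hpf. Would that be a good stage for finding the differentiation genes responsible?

Hold the sequencing order, because the right stage depends on whether progenitors appear, and your stain leaves that open. The bilateral signal at 28 hpf comes largely from projection neurons of the pineal, which can survive complete habenular loss. Even wild types have at most a few positive habenular cells then, on the left. You could spend the budget studying the differentiation of cells that never existed.

First repeat cxcr4b as a fluorescent in situ near 36 hpf, adding HuC/D and a nuclear dye. In dorsal confocal sections, trace the pineal anatomically and assess the left and right habenulae outside it. Essentially every stage-matched sibling should be positive, and mutant retinas should still stain. Then check habenular brn3a at 48 hpf, using the adjacent tectum only as a staining control.

If habenular cxcr4b is normal and brn3a is reduced, your model gains support, and I would sample between those stages. If both are missing, aim at or before 36 hpf, after testing for delay and cell death with further stages and assays.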